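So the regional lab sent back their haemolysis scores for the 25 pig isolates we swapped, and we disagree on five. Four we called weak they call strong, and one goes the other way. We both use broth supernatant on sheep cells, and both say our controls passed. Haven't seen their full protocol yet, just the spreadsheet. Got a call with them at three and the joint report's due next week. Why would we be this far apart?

Most likely you're running slightly different protocols, which clearly positive and negative controls won't reveal. A four to one split is too small to show that they consistently score higher. I'd ask about these, in order:

1. How do they define strong? Compare cutoffs, blanks and the 100% lysis reference. If all five sit near the boundary, this may just be ordinary scatter.
2. How do they grow and harvest? Broth, aeration and growth phase change haemolysin levels, and can shift isolates in either direction. Ask about harvest OD, filtering and freezing too. If these are Brachyspira hyodysenteriae, some strains look weak at low density but match the strong control in denser cultures, though how often is unclear.
3. How do they run the assay? Compare red cell age, washing and concentration, supernatant dilution, incubation time and any cold step.
4. Do the isolate IDs match? Check especially any with a large discrepancy.

Before three, email for their protocol and raw readings, and see how close your five are to your cutoff. If the numbers arrive, plot all 25 against yours. Similar rankings suggest a cutoff or sensitivity difference, while outliers suggest culture conditions or a mix-up.

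On the call, agree one protocol and cutoff, then both retest the five plus a few concordant isolates, blind and in triplicate. For B. hyodysenteriae, try harvesting at OD600 about 0.25 and 0.55, and call an isolate weak only if it stays clearly below a density-matched strong control at both. Swapping supernatants would separate culture effects from assay effects. If time runs out, report agreement on 20 of 25 and list the five as discordant, with both methods and scores.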